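About 400 µm below the surface of an anaesthetised adult rat's sensory cortex, slow brain waves reverse polarity. In two-week-old pups they reverse roughly twice as deep, because immature middle layers leave deep currents dominant. The adult landmark predicts too shallow a position.

Dual-energy CT identifies materials by comparing their attenuation at two X-ray energies. Software built for iodine adjusts that ratio for body size, but calcium's ratio changes less, so calcium is overcorrected. Both rules treat a property of their original subjects as universal.

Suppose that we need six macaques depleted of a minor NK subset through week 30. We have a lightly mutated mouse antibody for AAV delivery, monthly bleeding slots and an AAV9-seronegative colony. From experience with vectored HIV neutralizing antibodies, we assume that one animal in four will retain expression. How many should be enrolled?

The arithmetic gives 24, but its input belongs to a different kind of antibody. The HIV antibodies correspond to the adult rat and to iodine, and their unusually heavy somatic mutation is probably the property that fails to transfer. The calculation is therefore likely to overstate losses and commit too many animals. Unlike the depth of a reversal, however, the discrepancy has no established mechanism, so no correction can be calculated.

What is known is that mouse variable domains can support about 40 weeks of depletion without immunosuppression. This rests on one antibody in a few SIV-infected animals, so a pilot should precede enrolment. Join the unaltered domains to rhesus IgG1 with the half-life-extending LS substitutions, and include three miR-142 target sites in the cassette. Give a few animals 3 × 10^12 genome copies/kg of AAV9, divided among six intramuscular sites. Follow serum antibody, anti-drug antibodies and target cells through week 30, then size the cohort from those results, allowing for the uncertainty of a small sample.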